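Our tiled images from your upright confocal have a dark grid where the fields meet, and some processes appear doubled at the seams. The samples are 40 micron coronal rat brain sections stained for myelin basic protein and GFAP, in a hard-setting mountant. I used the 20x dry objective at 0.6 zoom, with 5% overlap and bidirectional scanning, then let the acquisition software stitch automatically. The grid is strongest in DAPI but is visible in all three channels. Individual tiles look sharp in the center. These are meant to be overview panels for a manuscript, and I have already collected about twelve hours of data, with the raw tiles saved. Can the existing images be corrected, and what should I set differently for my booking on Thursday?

Yes, the raw tiles should be recoverable for overview panels. The grid is almost certainly vignetting, because 0.6 zoom includes the dim edges of the field, usually worst at 405 nm. The doubling is probably poor registration from too little overlap, compounded by edge distortion.

Working on copies, apply flat-field correction to each channel with BaSiC in Fiji, estimating the shading from many tiles with identical settings. Then use Grid/Collection stitching with computed overlap and linear blending, keeping the same positions for all channels. Try one section first. With 5% overlap, some seams may stay doubled, so reimage any that cross important anatomy. Process all groups alike and report the correction in your methods.

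On Thursday, use zoom 1.0 and 15% overlap. That needs about three and a half times as many tiles, so outline the tissue closely and consider 512 by 512 pixels for overviews. Run a 3 by 3 test first. If processes look jagged or doubled within single tiles, adjust the bidirectional phase or scan unidirectionally. If every seam shows the same offset, have us check the scan rotation and stage calibration.

Also image a uniform fluorescent slide in each channel at both the old and new zoom. That gives you a measured correction if BaSiC leaves a grid.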